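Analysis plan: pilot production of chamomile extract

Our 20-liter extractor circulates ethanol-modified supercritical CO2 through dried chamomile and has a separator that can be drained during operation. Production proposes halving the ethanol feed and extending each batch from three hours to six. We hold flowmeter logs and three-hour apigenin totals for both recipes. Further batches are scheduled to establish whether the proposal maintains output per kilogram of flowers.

Three-hour totals cannot distinguish slower extraction from a lower final ceiling. We will therefore assay hourly separator drains for six hours under each recipe. Cumulative yield will be fitted against solvent per kilogram, F, using Y = A × (1 − exp(−kF)), with ceiling A and rate constant k estimated separately per recipe. The three-hour yield ratio will be multiplied by the reduced-ethanol recipe's measured six-hour/three-hour gain. Outcomes elsewhere are inconsistent, so this gain needs checking here: a flat curve offers little, but a large bed receiving little solvent per kilogram may still gain substantially.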